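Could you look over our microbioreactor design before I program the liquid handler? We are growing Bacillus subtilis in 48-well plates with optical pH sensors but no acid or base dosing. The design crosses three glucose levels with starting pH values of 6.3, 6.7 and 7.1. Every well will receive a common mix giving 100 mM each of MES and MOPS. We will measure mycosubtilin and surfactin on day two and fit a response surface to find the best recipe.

Take MES out of the common mix and use only 100 mM MOPS. At your concentration, MES can reduce lipopeptide titers to a small fraction of normal, so your model could end up describing a plate of suppressed cultures. Accept somewhat greater drift and follow it with your sensors. The behavior of blends is unverified, so compare a few blended wells with MOPS wells at matching pH if you want to check. Harvest replicate wells every 12 hours through day three or later, since surfactin may surge late while mycosubtilin falls.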